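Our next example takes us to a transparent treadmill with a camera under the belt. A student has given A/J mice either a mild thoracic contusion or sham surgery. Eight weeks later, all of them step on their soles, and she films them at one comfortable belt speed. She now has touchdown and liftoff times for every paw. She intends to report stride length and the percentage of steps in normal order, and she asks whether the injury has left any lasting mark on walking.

Make girdle support the primary outcome, because these are A/J mice. Count the frames in which only the two forepaws or only the two hindpaws touch the belt, divide by all frames analyzed, and multiply by 100. Do the same for frames with all four paws down, and you have the secondary outcome.

Why change her plan? A healthy A/J mouse already takes short strides and places its paws oddly, and on a walkway only about half its steps follow a regular sequence. A mild injury may hardly move those measures, so she could declare recovery in animals that remain impaired. The way a mouse shares its weight among its paws can still change when step order is already poor.

She should average at least three uninterrupted bouts per mouse and compare against her own A/J shams. The tests should be two-sided, since support could shift either way. If gait shows nothing while Basso open-field scores remain low, she should suspect the readout.

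Bear in mind that this ranking rests on limited walkway evidence. A moving belt alters gait, so she should confirm it in pilot animals.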